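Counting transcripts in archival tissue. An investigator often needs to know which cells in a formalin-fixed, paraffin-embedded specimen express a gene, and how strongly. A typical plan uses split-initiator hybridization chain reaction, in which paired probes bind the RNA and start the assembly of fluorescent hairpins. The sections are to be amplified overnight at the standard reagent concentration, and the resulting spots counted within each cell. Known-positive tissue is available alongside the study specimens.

The hairpin concentration deserves attention before any cells are scored. Overnight exposure to the standard 60 nM of each hairpin can yield nonspecific signal, and a stained specimen alone does not show how much this adds to its counts. The first remedy to try is 6 nM. If surplus hairpins adhere to tissue or polymerize unprompted, dilution should chiefly remove false spots. If misplaced probes are responsible, it may weaken true and false spots together.

The essential step is a direct comparison. Assign adjacent known-positive sections to 6 and 60 nM, each with and without probes. Omitting probes reveals probe-independent signal. Add a section without hairpins to show autofluorescence and, where available, probed tissue lacking the target to show off-target signal.

1. For each 6 nM slide, measure out 0.2 µL of each 3 µM hairpin stock. Use 2 µL for 60 nM.
2. Heat the hairpins in separate tubes at 95 °C for 90 seconds, and let them cool in the dark at room temperature for 30 minutes.
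3. During cooling, equilibrate the hybridized, washed sections in amplification buffer for 30 minutes.
4. Combine the hairpins in 100 µL of that buffer per slide, apply under a coverslip, and leave for 12 to 16 hours at room temperature, protected from light.
5. Wash four times in 5× SSC with 0.1% Tween 20, for 5, 15, 15 and 5 minutes.

Quenching and imaging must match across sections. If autofluorescence survives quenching, particularly in green, one option is to exclude cells that are bright in a channel containing no dye.

The dilute protocol specifically detects viral RNA in quenched human paraffin lung and placenta. If the transcript is rare, or the tissue unquenched, frozen or thick, complete the comparison before using valuable material. Absolute molecule numbers require independent validation.

Keep 60 nM if its controls are clean and dilution sacrifices true spots. If neither condition is satisfactory, test 20 nM or a shorter incubation at 60 nM. If 6 nM preserves true spots with low background, adopt it for the study.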